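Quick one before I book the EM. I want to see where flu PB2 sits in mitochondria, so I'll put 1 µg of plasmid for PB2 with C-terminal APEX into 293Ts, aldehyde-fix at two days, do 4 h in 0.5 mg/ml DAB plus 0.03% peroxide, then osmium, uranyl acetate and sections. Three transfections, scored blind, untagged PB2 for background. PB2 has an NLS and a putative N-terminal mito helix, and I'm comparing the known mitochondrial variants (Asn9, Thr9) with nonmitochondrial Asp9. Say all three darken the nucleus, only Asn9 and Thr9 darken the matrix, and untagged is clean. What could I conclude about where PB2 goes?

My first question is whether APEX redirects PB2. At the C terminus it leaves the N-terminal helix free, and it has no mitochondrial targeting sequence of its own. It sits near the NLS, but dark nuclei would indicate that nuclear import still works. To create this pattern, the tag would have to produce matrix import that depends on residue 9 and matches the variants' known behaviour, which is very unlikely.

Next I consider what four hours of DAB and peroxide does besides reporting APEX. Endogenous haem proteins can oxidise DAB, including at cristae, while osmium and uranyl acetate add density themselves. Untagged cells receive all of those treatments, however, and are clean. A long reaction can also spread product, and fixation and peroxide can damage membranes. Yet the polymer is insoluble and largely confined by membranes. Enough leakage to fill the matrix from outside should leave stronger staining in the intermembrane space or adjacent cytosol. Fixation can reduce APEX activity too, but that would hide weak pools without creating a variant-specific one.

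I would conclude that all three variants reach the nucleus, and that a portion of Asn9 and Thr9 PB2 is imported into the mitochondrial matrix, whereas Asp9 prevents detectable import. Because the tag is C-terminal, even that end has crossed the inner membrane, supporting full import directed by the N-terminal sequence. This applies to PB2 expressed alone in 293Ts and doesn't measure the fraction in each compartment. I'd book the EM.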